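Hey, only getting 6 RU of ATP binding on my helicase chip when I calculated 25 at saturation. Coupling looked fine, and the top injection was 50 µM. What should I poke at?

My best bet is that you haven't reached saturation. Getting 6 of 25 RU at 50 µM fits a KD of about 160 µM, which is plausible for a helicase. Run twofold dilutions from 2 mM down to about 8 µM and fit the steady-state responses. If the signal climbs towards 25 RU, you only needed more ATP. If it stays low, check these in order:

- Magnesium may be missing or limiting. Use 5 mM MgCl2 in both samples and running buffer, without EDTA.
- Much of the protein may be inactive, especially if binding plateaus near 6 RU. Amine coupling exposes it to acid and can modify the Walker A lysine, so couple at a milder pH with ADP and magnesium present, or capture through a biotin tag. A stable, partly active surface can still give a usable KD.
- The helicase may be hydrolysing ATP or need its nucleic acid. Compare ADP and AMP-PNP, then try adding DNA or RNA.

Neutralise the ATP stock and subtract both the reference cell and buffer blanks, because millimolar ATP gives bulk shifts larger than your signal. If those swamp the binding, measure it in solution by competition against mant-ADP.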